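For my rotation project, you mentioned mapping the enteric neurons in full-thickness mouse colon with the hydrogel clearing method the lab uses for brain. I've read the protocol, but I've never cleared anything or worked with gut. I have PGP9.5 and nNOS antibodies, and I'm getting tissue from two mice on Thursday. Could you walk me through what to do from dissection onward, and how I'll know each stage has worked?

Colon clears faster than brain, and the main trick is fixing it flat. Before Thursday, check that your antibodies come from different hosts, since both are often rabbit.

1. Flush the colon with cold PBS, open it along the mesentery and pin it mucosa down on Sylgard. Stretch consistently, since this affects density, and mark the oral end.
2. Fix overnight in 4% PFA at 4°C, wash, and cut 1 cm pieces. They should stay flat. Keep several uncleared.
3. Soak overnight in cold hydrogel monomer (acrylamide is toxic, so use gloves and the hood), degas, and polymerize for three hours at 37°C. Leftover solution should thicken, or set if it contains bisacrylamide.
4. Clear in 4% SDS at 37°C until evenly translucent, usually two to five days.
5. Wash for a day or two in PBS with 0.1% Triton. No white precipitate should remain.
6. Block overnight, then give primaries three days at about 1:200 and secondaries two, washing for a day after each. Include a no-primary piece.
7. Index match overnight, until print is readable through it, and mount with a spacer, muscle toward the coverslip.

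Success is a PGP9.5 mesh between the muscle layers, with nNOS in roughly a third of its neurons, and smaller submucosal ganglia deeper. Stain an uncleared piece alongside. If only that works, shorten the SDS or simply index match uncleared tissue.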